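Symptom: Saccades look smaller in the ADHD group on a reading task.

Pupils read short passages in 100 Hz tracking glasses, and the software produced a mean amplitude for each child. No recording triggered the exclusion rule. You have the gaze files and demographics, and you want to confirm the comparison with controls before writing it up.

Saccades span so few samples at this rate that brief gaps can shrink them. Unequal tracking can therefore mimic a group effect, even with most files under 1% invalid.

Calculate each pupil's percentage of invalid samples during reading, and check that the groups overlap. Fit `amplitude ~ group + age + sex + percent_invalid`, keeping loss continuous, and report it beside the fit without loss. Do so even if ADHD causes the gaps, since clipped saccades are recording errors. If the effect disappears, report that it cannot be distinguished from tracking quality, although it may be real.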